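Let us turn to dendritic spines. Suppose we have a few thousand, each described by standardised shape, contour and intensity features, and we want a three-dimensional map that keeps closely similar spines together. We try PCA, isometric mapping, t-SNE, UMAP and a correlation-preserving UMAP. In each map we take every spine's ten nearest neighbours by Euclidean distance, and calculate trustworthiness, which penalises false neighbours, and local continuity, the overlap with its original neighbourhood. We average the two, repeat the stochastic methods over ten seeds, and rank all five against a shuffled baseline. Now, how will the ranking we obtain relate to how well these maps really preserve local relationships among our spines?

We can expect the ranking to reflect local preservation well, at the scale of ten neighbours in our chosen features. Trustworthiness penalises dissimilar spines brought together, while neighbourhood overlap falls when true neighbours are separated, so we are measuring the property we want. We might wonder whether these scores unfairly favour t-SNE and UMAP, which are built to keep neighbours close and can distort long distances. That would matter if we wanted global geometry, but for our purpose any such advantage is earned. The shuffled baseline shows us chance performance, and the ten seeds show which gaps exceed run-to-run variation. We can therefore take the highest-scoring map, treating closer results as ties.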